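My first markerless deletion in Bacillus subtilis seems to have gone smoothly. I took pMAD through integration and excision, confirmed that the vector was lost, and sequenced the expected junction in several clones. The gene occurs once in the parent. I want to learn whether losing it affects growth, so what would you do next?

First, show that the gene has left the genome. Construction occasionally places a copy elsewhere, where junction and vector tests cannot see it and where it might mask a growth defect. Reports are sparse, so check your own clones.

Choose two gene-specific primers entirely inside the deleted region, and test the candidates, the parent and water. Amplify an unrelated locus from each candidate too. Measure growth only when that locus and the parent amplify, while the candidate's internal reaction and the water stay blank. Restreak positives, retest new DNA and abandon any that remain positive.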